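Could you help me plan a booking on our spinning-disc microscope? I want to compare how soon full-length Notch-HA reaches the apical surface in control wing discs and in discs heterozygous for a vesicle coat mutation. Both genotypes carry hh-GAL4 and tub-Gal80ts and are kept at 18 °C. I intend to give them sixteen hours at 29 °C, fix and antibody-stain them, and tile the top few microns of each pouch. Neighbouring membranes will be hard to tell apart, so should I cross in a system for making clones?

You can get isolated cells from the stocks you have by cutting the induction to two hours. With this driver and repressor, that gives stainable Notch in well-separated posterior cells while it is still in the endoplasmic reticulum (ER). After sixteen hours, protein would have been arriving at the surface for too long for you to time it. A spinning disc does not change any of this, because you are still imaging fixed, antibody-stained tissue.

Use your first booking to establish the starting point. For each genotype, prepare siblings left at 18 °C, siblings given two hours at 29 °C, and siblings warmed overnight. Stain with rat anti-HA 3F10 (1:500) and anti-Calnexin99 (1:100). Replace the shallow tiles with stacks through the whole epithelium, as the early puncta surround the nucleus.

You want blank unshifted discs and scattered pulsed cells whose puncta coincide with Calnexin. Signal without a shift means a leak that must be fixed before you continue. No signal anywhere calls for checking the genotype and antibody. If only the overnight sample works, try lengthening the pulse, and if positive cells run together, try shortening it.

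For the second booking, pulse both genotypes together, put them back at 18 °C, and fix at 0, 1, 2 and 4 hours. Include samples stained with anti-Golgin84 (1:100), and use Rab5-CFP and Rab7-YFP where you need to identify endosomes. In controls, expect some Golgi signal at one hour, coverage of the apical membrane at two, and endosomal signal too at four. The subapical honeycomb will not form within this chase, so do not use it to define arrival.

Keep an overnight set as well, since a mutant that looks normal after a brief pulse can show an endosomal defect after longer expression. For your delivery question, score the fraction of labelled cells with apical HA at each time, and compare the genotypes using discs as replicates.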